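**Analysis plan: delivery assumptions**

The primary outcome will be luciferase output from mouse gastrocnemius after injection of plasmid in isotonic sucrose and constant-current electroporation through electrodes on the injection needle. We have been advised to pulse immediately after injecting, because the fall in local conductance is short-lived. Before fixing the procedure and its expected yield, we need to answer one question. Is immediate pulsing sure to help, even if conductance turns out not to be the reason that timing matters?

The benefit is established in this preparation and does not depend on the explanation. Conductance rebounds within minutes, and immediate pulsing gives about twice the expression obtained after a one-minute wait, as an expected ratio across animals. A weakening field probably explains the loss, but prompt pulses equally forestall DNA dispersal or degradation during a wait. We will therefore include no timing pilot. The stimulator will be ready before insertion, every muscle will be pulsed directly after injection, and conductance, calculated as G = I/V, will be reported beside each expression value.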